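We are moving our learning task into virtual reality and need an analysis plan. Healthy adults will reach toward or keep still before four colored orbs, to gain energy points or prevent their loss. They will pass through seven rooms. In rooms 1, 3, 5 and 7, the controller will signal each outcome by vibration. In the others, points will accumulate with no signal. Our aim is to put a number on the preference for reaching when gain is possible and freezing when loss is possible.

Treat vibrating rooms and silent rooms as two measurements. In the button-press task with face cues, healthy young adults show around 40% more of this preference, known as Pavlovian bias, in blocks without feedback than in the feedback blocks they alternate with. Whether orbs and reaching behave likewise is an open question. If they do, an all-room average would exceed your feedback value, and you might wrongly credit virtual reality with strengthening the bias. Separate scoring takes no extra data.

First, obtain each player's percentage correct in every room for reach-to-gain, reach-to-avoid, still-to-gain and still-to-avoid. The bias is (reach-to-gain − reach-to-avoid) + (still-to-avoid − still-to-gain). Average it within each room type.

Second, draw the four percentages across rooms. A player who reaches less for threatening orbs gets worse in one condition and better in another, and both changes push the score upward. The total alone cannot show you that.

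Third, fit a mixed model of accuracy on action × valence × room type × centered room number, with player random effects. Use +0.5 for still, avoid and silent, and −0.5 for reach, gain and vibrating. A positive coefficient for action × valence × room type means that silent rooms carry more bias.

Fourth, allow for the fact that players enter room 1 knowing nothing, which the model's linear trend may not absorb. Exclude that room. Compare room 4 against the mean of rooms 3 and 5, and room 6 against the mean of 5 and 7. Do so with percentages and again with log odds, after adding 0.5 to both the correct and the error count.

Finally, let that comparison settle the reporting. Keep the room types apart if the difference persists on both scales, without claiming to know why. Also keep them apart if the confidence interval is uninformative, or if only one scale shows a difference, which you should call scale-dependent. If the difference is convincingly near zero, try modeling early learning and pooling later rooms first. For comparisons with conventional tasks that always give feedback, quote the vibrating rooms.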